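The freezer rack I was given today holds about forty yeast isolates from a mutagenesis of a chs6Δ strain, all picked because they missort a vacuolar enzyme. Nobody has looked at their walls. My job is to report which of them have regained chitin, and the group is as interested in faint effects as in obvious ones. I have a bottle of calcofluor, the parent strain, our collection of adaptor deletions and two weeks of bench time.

Which plate will show a faint effect honestly? Ordinary YPD with 50 µg/mL could pass it off as resistance. Going to 100 µg/mL is especially risky with this rack, because every isolate has a sorting defect that might make it sensitive with no added chitin.

The better lever is the medium. I will pour synthetic complete at 50 µg/mL, held at pH 7.0 with 70 mM potassium phosphate so the calcofluor stays in solution. Chitin is said to run higher on it, which could explain why weak suppressors emerge.

Only a couple of mutants support this, so controls come before the big batch. My working dose will be the smallest that slows partly restored chs6Δ apl6Δ relative to the parent without hurting unrestored chs6Δ apl1Δ.

Each isolate then gets a tenfold dilution series at 30°C, scored on the second and third days. Matching plain plates will expose mere slow growers, and YPD at 50 µg/mL can flag the strongest hits. Reproducible hits and borderline cases get their chitin measured against the parent before I report them.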